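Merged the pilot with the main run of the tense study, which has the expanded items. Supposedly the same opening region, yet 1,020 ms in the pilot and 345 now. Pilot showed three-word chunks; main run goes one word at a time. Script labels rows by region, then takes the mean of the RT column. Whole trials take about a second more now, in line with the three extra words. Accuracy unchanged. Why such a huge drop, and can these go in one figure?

The drop almost certainly comes from the script averaging different units. In the pilot, each row holds the time for a three-word chunk, whereas in the main run it holds the time for one word. Taking the mean therefore gives time per chunk in one and time per word in the other. Three times 345 is 1,035 ms, almost exactly the pilot's 1,020, and your trial durations and accuracy also suggest that people are reading much as before.

Sum the word times within each participant, trial and region, then average those totals. Count the rows first to confirm that the opening region has one per pilot trial and three per main trial, and check that the extra words haven't shifted any region labels. Apply outlier trimming after summing, or mark the whole region as missing when a word is excluded, because partial sums will look falsely fast.

They can then share a figure showing total time per region, with the pilot and main run as separate series labeled by presentation mode. Compare only regions containing the same words, and show the added material for the main run alone. Chunked and word-by-word reading differ in keypresses, preview and where spillover lands, so keep run as a factor in any pooled model.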